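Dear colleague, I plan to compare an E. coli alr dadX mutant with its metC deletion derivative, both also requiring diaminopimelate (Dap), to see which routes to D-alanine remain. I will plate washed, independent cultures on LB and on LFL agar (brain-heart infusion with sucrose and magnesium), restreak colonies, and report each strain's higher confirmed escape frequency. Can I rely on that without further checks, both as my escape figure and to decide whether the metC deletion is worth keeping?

Yes, that is the right escape figure to report, with both media shown. LFL yields roughly tenfold more D-alanine-independent colonies than LB in some such strains. Deleting metC in this kind of background can markedly cut colonies on LB while leaving any advantage on LFL unclear, so LB alone could make the remaining routes look closed.

Keep 50 µg/mL Dap throughout, and plate with and without 200 µg/mL D-alanine at 37°C. When counts plateau, divide selective by supplemented counts on the same agar, corrected for dilution. Give empty plates a 95% upper bound of three over the viable cells plated. Colonies that regrow on selective LFL are escapees there, with no further proof needed. Exclude those that regrow only when supplemented.

They do not establish another biosynthetic route, however. Osmotic protection and trace nutrients in the infusion both remain possible explanations, and LFL may still miss some escapees.

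Whether to keep the deletion does need another test. In germ-free mice, D-alanine escapees lacking metC go undetected, and the deletion makes clearance more consistent. Retain both strains, and choose once you have compared their persistence in your intended setting.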